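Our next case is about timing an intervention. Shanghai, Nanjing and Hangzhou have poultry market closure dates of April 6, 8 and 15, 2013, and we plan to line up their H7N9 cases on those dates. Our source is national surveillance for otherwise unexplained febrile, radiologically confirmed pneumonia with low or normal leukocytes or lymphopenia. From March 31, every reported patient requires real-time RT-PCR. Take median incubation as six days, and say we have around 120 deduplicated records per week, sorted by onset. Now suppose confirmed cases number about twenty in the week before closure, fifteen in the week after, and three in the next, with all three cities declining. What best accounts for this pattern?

I'll start with what closure ought to do if markets were the main source of infection. People already infected would keep falling ill, and with a median incubation of six days, most onsets in the following week would still come from exposure before closure. I'd expect a small dip in that week and a steep fall in the next, much like twenty, fifteen and three.

If that reading proved wrong despite flawless PCR controls, where would the error lie? Those controls can't see patients who were never reported, so a collapse in reporting could mimic a fall in infections. But getting from twenty cases to three that way would take a drop of about 85%, from 120 records a week to around eighteen. Here the records hold near 120, the definition doesn't depend on poultry contact, and PCR is mandatory from March 31, covering essentially the whole comparison. Positivity itself falls from about 17% to 12.5% to 2.5%. Sorting by onset also keeps laboratory delays from shifting cases between weeks, so lost ascertainment looks unlikely.

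Could something else, such as warmer weather or people avoiding poultry, have reduced infections at the same time? Either could contribute, and closures only nine days apart don't separate these influences perfectly. Still, I'd expect a seasonal decline to be more gradual and to follow the calendar, whereas this one is steep, appears in all three cities and comes about one incubation period after closure.

I think the best explanation is that closing the markets sharply reduced poultry-to-human transmission. The fifteen cases in the first week were mostly infected beforehand, and the three in the second reflect longer incubations or residual exposure. That suggests a prompt effect, with pneumonia cases from H7N9 down roughly 85% by the second week, although such small counts make the size approximate.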